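A stably inherited bacterial plasmid might seem to prove that the proteins sharing it between daughter cells work normally. Yet weakened variants that cope when encoded beside their DNA binding site can fail badly when supplied from another plasmid, for unknown reasons.

Similarly, the faint sounds emitted by an old mouse's ear might seem to vouch for its outer hair cells. These emissions can remain nearly youthful after extensive cell loss, possibly because the survivors suffice. Whatever the mechanisms, both tests can be passed by a badly depleted system.

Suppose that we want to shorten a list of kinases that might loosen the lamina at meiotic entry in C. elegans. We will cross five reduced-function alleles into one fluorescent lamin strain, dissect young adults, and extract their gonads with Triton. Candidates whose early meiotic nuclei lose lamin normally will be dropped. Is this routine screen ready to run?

The screen clears candidates on one harsh test, and an outcome that needs little activity stays unchanged while much is lost. Extraction corresponds to plasmid stability or ear emissions, and reduced phosphorylation to the concealed damage. A weakened kinase may leave enough phosphate for detergent to strip lamin, so a real contributor could be discarded.

Extraction can indeed miss mutants that have largely lost the normal movement of lamin into the nuclear interior. Add unextracted gonads as a main readout. In single equatorial confocal planes, divide rim by interior intensity, subtracting background from each. For each gonad, divide the mean transition-zone ratio by the mean mitotic ratio. Wild type should fall below 1. There is no established cutoff, so compare genotypes directly, and retain candidates that shift toward 1 even when they extract normally.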